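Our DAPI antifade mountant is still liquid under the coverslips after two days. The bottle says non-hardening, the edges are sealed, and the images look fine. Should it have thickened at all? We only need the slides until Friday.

No, it shouldn't have thickened. Non-hardening mountants are usually glycerol based and stay liquid indefinitely, so with sealed edges and good images your slides should be fine through Friday.

Store them flat in the dark at 4 °C, and let them reach room temperature before imaging to avoid condensation. Wipe off immersion oil gently, since the seal is all that holds the coverslip in place.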